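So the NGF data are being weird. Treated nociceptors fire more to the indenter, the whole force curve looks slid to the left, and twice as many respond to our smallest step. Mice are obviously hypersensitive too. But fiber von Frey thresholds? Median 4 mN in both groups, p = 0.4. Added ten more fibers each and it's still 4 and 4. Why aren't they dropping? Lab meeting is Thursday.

Most likely the thresholds are dropping, but your filaments are too coarsely spaced to show it. In a standard set, the neighbors of 4 mN are about 1.6 and 6 mN, so a fiber could fall from 3.8 to 1.8 mN and still score 4. With many tied values, the median sticks, and adding fibers won't improve the resolution.

Before Thursday, I'd do the following:

1. Plot the cumulative fraction of fibers responding at each filament. A pile-up at 4 mN supports this explanation, and the curves may separate despite identical medians.
2. Check that lighter filaments were actually tested. If nothing scores below 4 mN, you may have a floor from the starting force or a missing filament. Check the set on a balance and start lower next time.
3. Extract thresholds from the indenter traces, using force at the first spike if the ramp is slow enough, or otherwise the smallest effective step. Fibers firing to the smallest step count as at or below that force.
4. Separate Aδ from C fibers, since a shift in one class can disappear when they are pooled. Account for mouse in the statistics too.

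If finer measurements give a confidence interval that excludes a meaningful shift, NGF may mainly be increasing firing above threshold, which can also move a force curve leftward and produce hypersensitivity. Normalizing each fiber to its own maximum helps distinguish the two, provided responses plateau. You can also replot firing against force minus each fiber's indenter threshold: converging curves suggest a threshold shift, while a steeper NGF slope suggests increased gain. However, twice as many fibers responding to your smallest step already argues for lower thresholds to the indenter. Its forces won't match von Frey values directly because the tips and loading rates differ.

At lab meeting, lead with the force curves and the proportion responding to the smallest step, and say that von Frey testing detected no shift at its limited resolution. For the next cohort, take force at the first spike during a continuous, feedback-controlled ramp, or failing that add smaller steps. Pilot 0 to 100 mN over 10 seconds, slow it if fibers fire almost immediately, then keep rate and tip identical across groups. Test the same fibers with filaments to check whether they really miss a shift.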